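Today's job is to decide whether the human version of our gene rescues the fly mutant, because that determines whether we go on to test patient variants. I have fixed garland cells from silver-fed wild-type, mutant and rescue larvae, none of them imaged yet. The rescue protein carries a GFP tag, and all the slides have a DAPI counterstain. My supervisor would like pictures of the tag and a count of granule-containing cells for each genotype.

These granules form when nephrocytes take up dietary silver and deliver it to lysosomes, but their colour also reflects the light they have received since. They can remain yellowish until UV browns them for good. If I lingered over nuclei only on the rescue slide, I could develop that group alone and exaggerate the rescue. If I avoided UV entirely, I might miss a real one.

So I will search in brightfield and record GFP first, with equal exposures throughout, because UV can bleach it. Any nuclear picture gets one short, fixed exposure in every group. Next, each cluster receives 10 timed seconds from the mercury lamp through the DAPI cube, with unchanged optics and no overlap, whether or not I can see granules. Only then will I take brightfield stacks and count.

That duration is only a starting point, so I should confirm beforehand on spare wild-type cells that longer exposure adds no colour. Identically treated silver-free cells should have no brown granules. I will judge rescue by granule-containing cells, as shade may not track silver content.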